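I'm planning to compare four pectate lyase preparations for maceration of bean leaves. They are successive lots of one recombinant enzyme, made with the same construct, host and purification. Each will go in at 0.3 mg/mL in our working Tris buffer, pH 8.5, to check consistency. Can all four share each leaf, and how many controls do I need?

Several preparations in a single buffer can be an unfair contest, since a common setting favours those whose optimum is nearest. Different pectate lyases can trade places in a leaf assay for that reason, and would each need their own buffer and control.

That bias requires different optima, though. Your lots contain the same protein, so pH 8.5 suits them equally and can't favour one.

Go ahead with the shared buffer. Put all four lots and one buffer-only patch on each leaf, rotating their positions. Six plants is a reasonable start. Score at five hours and then daily, and compare lots within leaves, treating each plant as a block.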